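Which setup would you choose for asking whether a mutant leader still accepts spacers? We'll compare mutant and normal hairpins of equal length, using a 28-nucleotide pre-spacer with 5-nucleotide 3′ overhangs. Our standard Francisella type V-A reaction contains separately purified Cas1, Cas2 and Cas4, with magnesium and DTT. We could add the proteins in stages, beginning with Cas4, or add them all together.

You might fear that the two targets' products will migrate too differently to compare, but their equal lengths take care of that.

Adding everything together lets a downstream enzyme interfere with an upstream one, which spoils a result whenever the upstream step is needed. Separately purified Cas1 does silence this Cas4, perhaps by binding it or masking the DNA, so pre-spacers with long overhangs yield no detectable product.

Your Cas4 may well be silenced too, but it has nothing to do. Your pre-spacer already has the length and overhangs that Cas1 and Cas2 prefer, so lost trimming can't decide which leader accepts it. Add the proteins together, with 1 µM Cas1 and 5–10 µM Cas2, incubate each hairpin for 30 minutes at 30 °C, and compare the bands.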